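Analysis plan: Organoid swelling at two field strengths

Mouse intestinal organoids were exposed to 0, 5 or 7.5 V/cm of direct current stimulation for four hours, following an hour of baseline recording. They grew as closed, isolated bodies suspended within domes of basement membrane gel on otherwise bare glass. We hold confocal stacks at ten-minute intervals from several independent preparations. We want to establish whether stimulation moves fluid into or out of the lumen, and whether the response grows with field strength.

The domes here are made of gel, and the organoids inside are not joined to any monolayer. Volume can change in the wrong direction when an epithelial blister belongs to a sheet that migrates in the field, probably because its rim fails. That arrangement requires stalling migration first. Our organoids have no such sheet, so we will analyze the untreated recordings directly.

We will segment each lumen with field labels concealed and divide its volume by its baseline mean. The primary outcome will be the logarithm of this ratio at four hours, averaged within each chamber. We will compare each field strength with sham, and the two strengths with each other, using preparation as a blocking factor. Results will be given as fold changes with 95% confidence intervals. Ruptured organoids will be counted by condition and plotted separately up to rupture.

A gain relative to sham will be read as net fluid entry, and a loss from intact organoids as net exit. Neither outcome alone will identify the transporters involved.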